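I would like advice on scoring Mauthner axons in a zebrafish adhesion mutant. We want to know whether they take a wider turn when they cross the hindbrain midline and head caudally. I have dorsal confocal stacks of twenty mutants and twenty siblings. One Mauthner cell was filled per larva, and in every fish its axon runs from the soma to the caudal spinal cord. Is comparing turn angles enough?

Yes, compare the angles. They can mislead in a bulk-labeled tract, where axons that turn successfully hide others that stopped, and there you would also compare widths beyond and at the turn. You have one axon per fish and have followed each far past the turn, so no stopped population is hidden.

Align the stacks to the midline and conceal the genotypes. Fit lines to fixed lengths of axon before and after the bend, and measure the angle between them. Report the group difference with a confidence interval, counting each larva once.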